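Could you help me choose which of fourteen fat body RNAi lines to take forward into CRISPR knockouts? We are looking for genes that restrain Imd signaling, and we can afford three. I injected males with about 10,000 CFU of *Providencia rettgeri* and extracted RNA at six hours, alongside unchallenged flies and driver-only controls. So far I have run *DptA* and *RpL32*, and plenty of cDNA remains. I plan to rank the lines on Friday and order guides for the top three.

Six hours into an infection this strong, Diptericin can look normal even when an Imd negative regulator is gone, possibly because induction is already maximal. Your ranking could discard the best candidates, so run more plates before ordering.

1. Measure *Attacin D* (*AttD*), which depends on Imd alone here and can still rise.
2. Subtract the *RpL32* Ct from the *AttD* Ct, then subtract the infected control's mean ΔCt. Rank reproducible increases by 2^(−ΔΔCt), and inspect unchallenged samples for basal changes. Do not require *DptA* to agree.
3. Use *Defensin* only as a mechanistic hint. Pathway dependence changes with the stimulus, and with *P. rettgeri* this gene also receives Toll input, which can hide a repressor of Relish-only transcription.
4. Check the readout in an infected *pirk* mutant, since results from other labs are mixed. If a transcript fails to exceed wild type there, do not reject lines on it. Try another transcript or a lower dose.

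Then knock out your best three, and confirm each phenotype by rescue or over a deficiency.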